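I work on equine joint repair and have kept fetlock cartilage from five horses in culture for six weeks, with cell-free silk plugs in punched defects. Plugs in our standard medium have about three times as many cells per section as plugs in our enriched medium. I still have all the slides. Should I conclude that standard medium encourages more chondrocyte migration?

First check whether standard medium lets the cartilage deteriorate. Eroding surfaces seem to release chondrocytes, so poorer preservation can masquerade as better recruitment.

On each counted slide, blindly grade the articular surface from 0 (smooth) to 3 (completely lost), against freshly fixed tissue. Compare counts per explant overall and, where possible, at similar grades. Extra cells with extra erosion suggest release, while fewer cells with smoother cartilage suggest protection.

This link is only an association and varies between labs, so look for it across your five horses.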